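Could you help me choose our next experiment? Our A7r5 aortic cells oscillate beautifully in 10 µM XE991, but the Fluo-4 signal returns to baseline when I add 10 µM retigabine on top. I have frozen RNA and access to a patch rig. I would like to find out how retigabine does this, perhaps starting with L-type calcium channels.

XE991 potency depends on the Kv7 subunit, with an IC50 of about 60 µM for Kv7.5 against 1–5 µM for the others. At your dose, Kv7.5-containing channels keep roughly half their current, which retigabine can push past its original size. Kv7.4 is mostly blocked and barely recovers. Even partial block can produce strong oscillations, so calcium channels should wait.

1. Run quantitative PCR on your RNA to see whether Kcnq5 dominates. Support it with immunostaining, without comparing brightness between antibodies.

2. Give most of your effort to voltage clamp. At one relevant voltage, record in vehicle (Iv), XE991 (Ix), and both drugs (Ir). Ix/Iv tells you what escaped block, and (Ir − Ix)/(Iv − Ix) gives recovery, with one meaning full rescue. Include Kv7.4-transfected cells for comparison. Labs disagree on this behavior, so your own recordings matter.

3. Monitor voltage together with calcium. Kv7 rescue should repolarize the cells as oscillations stop, and should fade as block deepens.

Pursue L-type channels if retigabine still works after you have verified near-complete block.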